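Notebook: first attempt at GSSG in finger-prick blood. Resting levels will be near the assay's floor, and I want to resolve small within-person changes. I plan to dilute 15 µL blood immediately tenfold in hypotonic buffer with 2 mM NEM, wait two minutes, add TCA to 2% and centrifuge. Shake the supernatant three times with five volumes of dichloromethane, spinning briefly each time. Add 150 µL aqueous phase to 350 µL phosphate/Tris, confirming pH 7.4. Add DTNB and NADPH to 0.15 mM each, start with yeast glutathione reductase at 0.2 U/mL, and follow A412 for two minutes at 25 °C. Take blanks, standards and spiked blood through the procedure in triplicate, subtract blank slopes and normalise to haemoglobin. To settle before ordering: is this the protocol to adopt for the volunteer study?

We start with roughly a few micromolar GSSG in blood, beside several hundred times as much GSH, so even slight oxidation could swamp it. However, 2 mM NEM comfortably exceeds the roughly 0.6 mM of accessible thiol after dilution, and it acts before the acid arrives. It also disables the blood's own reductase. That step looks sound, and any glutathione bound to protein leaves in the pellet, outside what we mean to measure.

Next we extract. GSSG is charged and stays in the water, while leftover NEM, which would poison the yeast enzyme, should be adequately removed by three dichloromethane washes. Transfer goes both ways, though, so could the solvent itself reach the enzyme? Dichloromethane is appreciably soluble in water, we never evaporate it, and our extract supplies 30% of the reaction. Some will certainly reach the cuvette. Principles alone do not tell us its effect, but the few measurements available indicate that dichloromethane extraction costs about half the cycling rate, while barely soluble octanol costs only around 5%. Matched standards correct the calibration without restoring that signal, and near the assay's floor we cannot spare it.

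A check needs no blood. We shake one portion of buffer three times with five volumes of dichloromethane, treat another likewise with octanol, and leave a third alone. We then add GSSG to 200 nM in each, assay 150 µL and subtract the matching blank slopes. If only the dichloromethane portion runs at about half speed, the solvent penalty is confirmed and octanol avoids it. If all three agree, our enzyme is unusually tolerant and either solvent would serve. If the octanol portion is also slow, we should look for carried-over droplets and repeat before using volunteers' samples.

I would order 1-octanol and write it into the protocol, subject to that check. We will use three extractions of five volumes, shaking for two minutes and spinning for 30 seconds at 10,000 × g each time, and keep the lower, aqueous layer.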